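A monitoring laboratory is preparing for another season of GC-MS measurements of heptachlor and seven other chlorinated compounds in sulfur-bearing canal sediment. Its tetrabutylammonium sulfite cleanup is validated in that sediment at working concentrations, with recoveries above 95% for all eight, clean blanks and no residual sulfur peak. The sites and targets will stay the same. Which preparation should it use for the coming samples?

Keep the validated sulfite cleanup. The reasoning follows from how a concentration is obtained.

With sound calibration, the measured amount equals the amount entering cleanup multiplied by the recovery, R. The fraction lost is 1 − R, which is also the most that any replacement could win back. A switch can therefore help substantially only where R is low or sulfur remains.

That can happen with broad semivolatile lists. In solvent, sulfite and coarse, acid-activated, rinsed copper both typically recover about 85–90%, but sulfite leaves more compounds with poor recoveries. A laboratory choosing a method for such a list should not dismiss granules merely because copper powder carries a pesticide warning. It should try them first and verify recovery and sulfur removal in spiked extract.

In this laboratory, R exceeds 0.95 for every target in the actual matrix, so 1 − R is under 0.05, and the sulfur is already removed. There are no poorly recovered compounds for copper to rescue, and changing would require a new validation. Run the season with sulfite and the normal quality controls.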